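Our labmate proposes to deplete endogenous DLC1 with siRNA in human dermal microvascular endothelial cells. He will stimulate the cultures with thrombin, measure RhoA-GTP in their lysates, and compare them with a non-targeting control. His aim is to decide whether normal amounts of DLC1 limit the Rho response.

Most people would start with that lysate assay, but a negative result would settle little. In HUVECs, pull-downs miss the block that overexpressed DLC1 imposes on thrombin-induced basal Rho activation. Whether knockdown effects can hide similarly is unknown.

He should also image marked knockdown and control cells by total internal reflection fluorescence, using low levels of the Rho sensor dT-2xrGBD. He can record every 10 seconds, from 3 minutes before thrombin to 12 after, and compare baseline-normalized signals at 2 minutes. Run both assays on matched cultures before ruling DLC1 out.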